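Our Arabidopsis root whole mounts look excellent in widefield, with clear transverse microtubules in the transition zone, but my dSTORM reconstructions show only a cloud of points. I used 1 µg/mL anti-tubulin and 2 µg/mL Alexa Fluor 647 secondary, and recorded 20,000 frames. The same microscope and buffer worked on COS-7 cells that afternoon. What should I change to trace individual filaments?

Most people would record more frames, but extra frames contain the same haze and overlapping flashes. Roots need deeper illumination than COS-7 cells, so ordinary labeling can overwhelm the fitting.

Leave your primary at 1 µg/mL and stain fresh roots with 0.04 and 0.1 µg/mL secondary, bracketed by 0.02 and 0.4. Follow the series downward as blinks separate and precision improves, and back up when filaments start fragmenting. This does not succeed in every lab, so confirm the gain beside a root stained your current way.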